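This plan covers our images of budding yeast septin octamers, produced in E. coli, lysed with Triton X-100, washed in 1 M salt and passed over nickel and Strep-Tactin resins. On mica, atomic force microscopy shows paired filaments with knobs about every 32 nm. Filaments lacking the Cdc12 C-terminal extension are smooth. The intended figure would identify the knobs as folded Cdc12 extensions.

The deleted extension contains an amphipathic helix, which could hold E. coli lipid throughout this purification. That cargo would also repeat every 32 nm and vanish in the mutant. Because evidence for such septin clusters is indirect, we will check chemically before labeling the figure.

Wild type, mutant and buffer will each undergo chloroform–methanol extraction, followed by thin-layer chromatography against bacterial phospholipid and Triton standards. If lipid appears, we will wash resin-bound octamers with CHAPS, remove the detergent, confirm that they are intact and stripped, and reimage. Knobs that disappear, then return with added lipid, strongly indicate cargo.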